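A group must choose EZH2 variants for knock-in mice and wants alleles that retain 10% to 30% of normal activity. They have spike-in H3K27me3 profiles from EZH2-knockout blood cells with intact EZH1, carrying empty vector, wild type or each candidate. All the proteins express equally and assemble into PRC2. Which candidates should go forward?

**What is needed before choosing?** Run a catalytically dead rescue alongside the other arms, then select on 100 × (S_variant − S_dead)/(S_WT − S_dead), where S is normalized target-region signal.

**Why could subtracting empty vector select the wrong alleles?** EZH1 can rise after knockout and recede with any assembling EZH2. Subtracting background that rescued cells lack makes suitable alleles look inactive and stronger ones look suitable.

**Is that shift guaranteed?** No. Support is limited and EZH1's role is inferred, so compare both baselines and blot EZH1 before ordering mice.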